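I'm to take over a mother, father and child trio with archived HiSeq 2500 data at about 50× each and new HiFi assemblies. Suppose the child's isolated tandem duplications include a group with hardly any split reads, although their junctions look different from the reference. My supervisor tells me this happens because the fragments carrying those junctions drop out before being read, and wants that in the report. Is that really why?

Dropout is only a possibility. What I can rely on is that distinctive, unsupported junctions in human Illumina data usually have too few correctly sequenced reads across them. Some have very noisy reads, and the contribution of lost fragments remains unsettled.

A split-read count looks the same either way, and locus depth includes reads that never touch the junction. I need to work on the duplicated alleles themselves.

I'll build a HiFi consensus for a few dozen of these and for some well-supported duplications. Each must agree with three or more spanning reads at under 0.1% error, or my own mistakes could make good short reads look bad.

Next I'll put a number on "looks different". At least half the read-length windows over the breakpoints should align better once the duplication is added to the reference. Then I'll map the child's HiSeq reads to each allele and count flawless crossings, expecting around 15–20 at supported, distinctive junctions.

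Where a distinctive junction has fewer than five, I'll reconfirm its allele, look for garbled, absent or mismapped reads, and report "too few correct junction reads" with what I see.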